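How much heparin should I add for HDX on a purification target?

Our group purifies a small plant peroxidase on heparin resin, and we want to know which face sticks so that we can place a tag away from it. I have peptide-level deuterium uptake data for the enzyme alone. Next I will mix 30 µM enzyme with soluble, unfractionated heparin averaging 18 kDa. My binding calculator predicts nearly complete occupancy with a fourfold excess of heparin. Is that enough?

Best answer: It may be far too much. Your calculator ignores that several enzymes can crowd onto one chain and possibly aggregate. By 1:1, you can already have protection everywhere and many missing peptides, leaving no face to identify.

Begin with five enzymes for every chain. Multiply the protein concentration in µM by the chain mass in kDa, then divide by 1000 times the ratio to get mg/mL. For you, that is 30 × 18 / 5000, or 0.108 mg/mL. Also make a 2:1 sample at 0.27 mg/mL and one without heparin.

Sticking to resin does not guarantee binding in your labeling buffer, so look for a size-exclusion shift there. Then deuterate all three samples, including an exposure of 30 seconds or less, as the difference may fade later. Compare peptide recovery, envelope shapes and uptake, and keep the smallest dose that repeatedly gives a local footprint with good coverage. Go lower if everything is protected, and creep upward if nothing is.

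This has not worked uniformly across labs, so let your pilot decide. Test the tagged enzyme's binding too, because an unchanged region could still touch heparin.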